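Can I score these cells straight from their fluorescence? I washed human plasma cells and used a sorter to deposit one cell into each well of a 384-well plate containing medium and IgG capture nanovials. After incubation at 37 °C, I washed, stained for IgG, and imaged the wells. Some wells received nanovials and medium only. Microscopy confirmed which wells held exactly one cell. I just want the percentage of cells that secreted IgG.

Yes, you can score them against your cell-free wells in the usual way.

False positives from neighboring cells become a concern when many plasma cells are mixed with capture nanovials in one tube. IgG released into that common liquid, even on ice, can label a nanovial holding a non-secretor. That arrangement calls for soluble anti-IgG during loading, followed by a washout before warming.

Your cells first encountered the nanovials after they had been separated, one per well. No other cell shared that liquid, and a sorted droplet of washed cells carries negligible free IgG. Signal above background therefore belongs to the cell in that well. Adding a blocker would only compete with the capture you want.

Keep the wells confirmed to hold one cell, and measure nanovial fluorescence the same way in each. Set a cutoff from the upper end of the cell-free wells, such as their 99th percentile. Divide the number of single-cell wells above it by the total number of single-cell wells, and report that percentage with a binomial confidence interval.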